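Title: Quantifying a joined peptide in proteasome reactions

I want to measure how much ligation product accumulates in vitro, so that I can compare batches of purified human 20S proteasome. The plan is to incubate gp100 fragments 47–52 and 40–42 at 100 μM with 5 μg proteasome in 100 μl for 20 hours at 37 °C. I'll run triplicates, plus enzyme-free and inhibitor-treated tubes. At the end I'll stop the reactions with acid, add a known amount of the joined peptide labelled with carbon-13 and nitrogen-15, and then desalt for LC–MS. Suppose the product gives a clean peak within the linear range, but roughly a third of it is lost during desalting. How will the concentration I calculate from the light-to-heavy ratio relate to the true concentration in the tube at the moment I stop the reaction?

The calculated concentration should match the true one. The heavy standard goes in before desalting and behaves like the product, so both lose a third and their ratio is unchanged.

You might wonder whether so much peptide and proteasome forces a ligation that wouldn't occur in cells. That would matter for a claim about cells, but you are measuring what accumulates in the tube, with every batch under the same conditions. Whatever drove its formation, the product is there to be measured.

The straightforward reading holds. Multiply the light-to-heavy ratio by the amount of standard added and divide by the original 100 μl, with no correction for the desalting loss.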